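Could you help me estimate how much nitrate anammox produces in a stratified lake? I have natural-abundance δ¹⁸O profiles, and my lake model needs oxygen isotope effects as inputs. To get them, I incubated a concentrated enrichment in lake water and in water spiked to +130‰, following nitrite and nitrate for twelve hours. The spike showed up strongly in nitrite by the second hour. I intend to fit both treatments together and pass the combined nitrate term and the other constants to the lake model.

Your nitrate budget could end up depending on how much label you added. Such early labelling means rapid nitrite–water exchange, and any exchange the model misses can be absorbed into the isotope effects. Fitting both extremes together would carry that bias into the lake.

First, repeat with unlabelled, +25, +55 and +110‰ water in triplicate, spreading each harvest across all levels.

Model exchange as k(δwater + εeq − δnitrite), fixing εeq at its abiotic value for your temperature and adding a fitted biological rate to the measured abiotic one. Write new nitrate as ⅔δnitrite + ⅓δwater − E.

Most importantly, fit every bottle on its own and graph each parameter against water δ¹⁸O. Your combined term, E, needs this check too. Combine bottles only if the graphs are flat. Otherwise, see whether any common fixed k flattens them.

If drift remains, favour the near-natural estimates, although they have not been proven unbiased, and rerun the budget across the full range. Use the heavy bottles mainly to constrain exchange, and reassess that rate for the lake's much sparser cells.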